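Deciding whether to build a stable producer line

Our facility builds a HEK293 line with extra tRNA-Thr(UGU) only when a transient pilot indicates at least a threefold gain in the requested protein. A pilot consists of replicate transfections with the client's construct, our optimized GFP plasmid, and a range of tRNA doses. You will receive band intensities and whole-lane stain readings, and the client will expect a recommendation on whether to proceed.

1. Divide the client's band by the whole-lane stain. Avoid dividing by GFP, which this tRNA can elevate despite its shortage of matching codons. A doubling of GFP would disguise a fivefold gain as 2.5-fold, wrongly rejecting the project.
2. Scale each value to its zero-dose control, because the threshold concerns fold gain.
3. Process GFP likewise and log it separately, since its response must be measured.
4. Average independent transfections, because staining does not capture delivery differences.
5. Recommend building if the stain-based gain reaches threefold, since that figure reflects actual output.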